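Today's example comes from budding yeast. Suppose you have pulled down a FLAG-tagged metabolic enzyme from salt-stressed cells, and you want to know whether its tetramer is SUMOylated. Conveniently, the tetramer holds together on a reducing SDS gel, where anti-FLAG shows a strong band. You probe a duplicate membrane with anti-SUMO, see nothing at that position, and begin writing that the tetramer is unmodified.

Before you finish that sentence, ask why the band is there at all. These subunits withstood SDS, so they presumably retain some structure, and that structure can conceal an epitope even after transfer. Your FLAG signal tells you only that FLAG is accessible. SUMO, or a phosphosite for that matter, could still be buried. So take the tetramer apart and probe the subunits that come out.

Repeat the pull-down with NEM to protect the SUMO conjugates, and share the washed beads equally among several tubes. Prepare one as you did before. That is your reference.

Now comes the step that matters most. Give the other tubes a long incubation in reducing 2× SDS loading buffer: 125 mM Tris-HCl at pH 6.8, 4% SDS, 20% glycerol, 200 mM DTT and bromophenol blue. How long? You must find out for your enzyme. Try 5, 15, 30 and 60 minutes at 95°C, and go cooler and longer if it fragments or aggregates.

Blot for FLAG and pick the gentlest condition that leaves almost everything monomeric. I want to see the monomer grow as the tetramer fades, because destroying your protein also makes a band fade.

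Next, run that sample beside the reference and probe for both FLAG and SUMO. Each attached SUMO shifts a subunit up by roughly 15–20 kDa. A SUMO band that emerges on dissociation and lines up with a FLAG band supports masking. If the reference is already rich in modified monomers, isolate the tetramer first. Confirm the signal with a SUMO protease or an acceptor-site mutant, bearing in mind that the mutant might not assemble.

And if you still see nothing? That counts only if dissociation worked and a SUMO-positive control showed up. Evidence for masking is thin, and we don't know how often it happens, which is why you run both lanes. Finally, don't use this treatment for modifications that heat or reductant would destroy.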